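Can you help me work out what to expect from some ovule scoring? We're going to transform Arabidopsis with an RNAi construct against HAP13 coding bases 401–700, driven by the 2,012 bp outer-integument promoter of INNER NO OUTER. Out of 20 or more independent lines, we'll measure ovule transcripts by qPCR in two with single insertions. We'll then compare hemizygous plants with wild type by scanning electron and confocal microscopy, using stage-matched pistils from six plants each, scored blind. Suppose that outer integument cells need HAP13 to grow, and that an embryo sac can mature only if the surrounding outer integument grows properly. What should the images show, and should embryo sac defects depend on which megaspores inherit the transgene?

The outer integument is diploid maternal tissue, whereas the embryo sac develops from one haploid megaspore. In a hemizygous plant with a single insertion, every ovule therefore has a transgenic outer integument, but only half of the functional megaspores inherit the construct. Because the INNER NO OUTER promoter acts in the integument, the mother's genotype should determine the outcome.

One possible complication is that small RNAs move inward and silence HAP13 in the nucellus or developing embryo sac. They would have to cross intervening cell layers in sufficient amounts, so any such effect should be weaker than silencing at the source. It would also affect sacs of both genotypes, leaving the predicted inheritance unchanged. Dependence on megaspore genotype would require something like expression within the gametophyte or an insertion disrupting a gametophytic gene, which is unlikely in two independent lines.

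Another concern is incomplete knockdown. The promoter becomes active around outer integument initiation, so existing HAP13 protein may permit some early growth. This should affect severity more than the nature of the defect. Whole-ovule qPCR may also understate the local knockdown, because other tissues still express HAP13.

Scanning electron microscopy should thus show outer integuments that initiate but remain short, failing to form the normal hood and leaving the inner integument, and sometimes the nucellus, exposed in less curved ovules. Confocal images should show arrested, malformed or absent embryo sacs in those ovules, while stage-matched wild type has enclosed, mature sacs with an egg, synergids and a central cell. The defects should not depend on which megaspores inherit the transgene. Strong lines can have well over half, and potentially nearly all, of their ovules affected. In weaker lines, sac failure should track integument severity, and surviving ovules fertilised with wild-type pollen should still transmit the transgene to about half of the progeny.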